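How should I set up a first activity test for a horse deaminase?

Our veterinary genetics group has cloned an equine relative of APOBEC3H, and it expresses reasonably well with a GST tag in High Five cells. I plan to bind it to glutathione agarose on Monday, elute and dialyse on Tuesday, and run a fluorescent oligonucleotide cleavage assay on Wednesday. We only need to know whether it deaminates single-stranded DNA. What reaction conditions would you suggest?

Move the assay to Monday and use the beads themselves as your enzyme. The GST fusion of human APOBEC3H haplotype I from insect cells can work on resin yet have no detectable activity after elution. It also fades on beads kept in the fridge. Nobody can promise that a horse protein will behave like that one construct, but the precaution is cheap.

As soon as washing is finished, make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Mix 18 µL with 2 µL of 1 µM oligo and keep it suspended at 37°C for two hours. Spin, treat the liquid with uracil DNA glycosylase followed by alkali, and separate the fragments on a denaturing gel. Run catalytic mutant beads and a sample without glycosylase as negatives.

You can still elute part of the batch and test the same amount of protein alongside. If only the beads give product, suspect the elution. A blank from Wednesday's sample alone would not tell you that your enzyme is inactive.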